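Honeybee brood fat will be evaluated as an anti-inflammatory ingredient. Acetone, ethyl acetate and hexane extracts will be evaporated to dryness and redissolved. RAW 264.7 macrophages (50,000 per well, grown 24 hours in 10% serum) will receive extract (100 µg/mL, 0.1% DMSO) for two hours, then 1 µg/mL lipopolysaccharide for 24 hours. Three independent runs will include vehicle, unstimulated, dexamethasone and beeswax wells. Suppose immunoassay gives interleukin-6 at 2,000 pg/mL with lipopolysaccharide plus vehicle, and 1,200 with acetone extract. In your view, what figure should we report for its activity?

I'll follow the fat first. Drying removes the acetone, but 100 µg/mL in 0.1% DMSO implies a 100 mg/mL stock, which is demanding for a triglyceride-rich material. Some may stay in the tube, form droplets or bind serum. That makes the dose nominal and could distort a ranking against hexane extract or beeswax, but it does not change the measured reduction.

In the well, lipid could sequester lipopolysaccharide. However, 1 µg/mL is generally near saturation for these cells, so most would have to disappear, which seems unlikely.

Interleukin-6 then passes from cells to medium to antibody, and I see little reason for this much fat to trap it in 10% serum. Fewer living cells would make less, but explaining the whole effect would take roughly 40% fewer. Mostly neutral fat at this dose is unlikely to do that, although I would check viability in matching wells before calling the effect specifically anti-inflammatory.

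I would report 40% inhibition of interleukin-6 release relative to lipopolysaccharide plus vehicle, at a nominal 100 µg/mL of acetone extract, from (2,000 − 1,200)/2,000. Subtracting the unstimulated baseline should barely matter, since even 100 pg/mL would only make it 42%.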